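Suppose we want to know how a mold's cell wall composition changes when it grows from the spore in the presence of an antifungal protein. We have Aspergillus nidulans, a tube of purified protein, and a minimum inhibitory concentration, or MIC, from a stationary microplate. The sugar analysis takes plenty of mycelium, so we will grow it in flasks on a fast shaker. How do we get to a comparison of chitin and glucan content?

You first need walls to analyze. In those flasks, a sixtieth of your plate MIC might allow no growth, and half as much might still cost about 95% of the harvest, even with richer broth and extra spores. The evidence is narrow, so test your own system. Under your final culture conditions, halve the dose repeatedly from MIC/16 to about MIC/1,000. Weigh the mycelium against an untreated control, and choose reproducible inhibition with a usable yield. If you wanted the immediate response instead, you would grow the mycelium first and treat it briefly.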